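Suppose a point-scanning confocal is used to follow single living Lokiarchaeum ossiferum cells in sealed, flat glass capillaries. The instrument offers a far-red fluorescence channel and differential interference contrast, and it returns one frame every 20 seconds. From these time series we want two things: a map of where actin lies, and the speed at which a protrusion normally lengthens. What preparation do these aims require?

Begin with brightness. Below saturation, signal scales roughly as filament abundance × internal free probe concentration × binding affinity. The last two factors depend on the organism's envelope and its actin, so a ranking established in eukaryotes need not carry over. Actual labelling must therefore decide. In Lokiarchaeum, original FastAct (SPY650-FastAct) marks bodies and active protrusions, while FastAct_X and SiR-actin hardly register. Affinity is a likely cause, but uptake has not been excluded.

The map thus calls for original FastAct. Working conditions, not proven optima, are a 1:1,000 dilution and at least three hours in anaerobically sealed, uncoated glass. Scan anoxically near 22 °C with minimal 640 nm power.

Next consider motion. After aligning on the cell body, a kymograph gives v = ΔL/Δt, the length change over elapsed time. A probe binds the very filaments being watched, so v(stained) = r × v(native). Expect r to be around one half, though it is too poorly known to serve as a correction.

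One equation cannot fix two unknowns. Hence obtain v(native) directly, by differential interference contrast in an unstained capillary from the same culture, and report r as the perturbation.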